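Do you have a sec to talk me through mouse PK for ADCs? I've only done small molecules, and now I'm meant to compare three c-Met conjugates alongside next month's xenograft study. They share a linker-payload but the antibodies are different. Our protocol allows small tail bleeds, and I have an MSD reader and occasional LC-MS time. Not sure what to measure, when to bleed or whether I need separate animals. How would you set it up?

I'd run a small satellite study in tumor-free mice of your xenograft strain, which spares the efficacy animals repeated bleeds. Give each conjugate once at 3 mg/kg IV to six mice, split into two alternating groups. Sample at 10 minutes, 6 hours and days 1, 3, 7, 10, 14 and 21. Take about 20 µL into EDTA, within your cumulative limit, and freeze plasma at minus 80°C.

Measure total antibody and conjugated antibody on the MSD. Capture with c-Met ectodomain or anti-human IgG, then detect with anti-human Fc or anti-payload, using each ADC as its own standard in matched plasma. Both falling quickly means antibody clearance, while a widening gap means payload loss. Compare clearance, AUC and half-life.

Save LC-MS for drug-to-antibody ratio after immunocapture at a few timepoints, which is also your fallback without an anti-payload reagent. Free payload is lower priority with shared chemistry.

Check mouse c-Met binding, since a cross-reactive antibody may clear faster. NSG and NOD-SCID mice can also clear human IgG1 quickly, so use nudes if the model allows. To capture tumor-driven clearance, add day 1, 7, 14 and 21 bleeds in the efficacy mice. Tighter binders can clear faster through their target, especially at low doses, and the difference may not show in the first week. If animals are scarce, staggered sampling there can replace the satellites.

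Keep leftover dosing solutions, so you can check the delivered dose if exposure looks odd.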